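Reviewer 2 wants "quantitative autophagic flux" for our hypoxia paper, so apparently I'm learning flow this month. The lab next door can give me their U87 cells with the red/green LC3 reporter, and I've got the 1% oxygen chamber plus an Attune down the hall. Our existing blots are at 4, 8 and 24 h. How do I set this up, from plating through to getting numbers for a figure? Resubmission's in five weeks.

Measure both colours in live cells, allowing one week for expansion, one for a pilot and two for three independent repeats. Start making control U87 expressing mCherry-GFP without LC3 now.

1. Seed about 80,000 cells per 12-well plate well the day before.
2. Run both lines in normoxia and 1% oxygen for 4, 8 and 24 h, using pre-equilibrated medium, with and without 100 nM bafilomycin throughout (check 24 h toxicity). Include overnight 250 nM Torin 1 as a positive control.
3. Harvest quickly onto ice, add DAPI and collect 10,000 live, reporter-positive singlets. Use 488 and 561 nm excitation (check your Attune has both), with parental and single-colour controls.
4. Plot each repeat's median per-cell red/green relative to matched normoxia. A rise that bafilomycin blocks indicates flux.
5. In some lines mCherry degradation flattens the ratio, so check red in your pilot. If it falls, report green loss (autolysosome formation) and red loss (degradation) separately, dividing each colour's hypoxia/normoxia value by the control line's.

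Both fluorophores need oxygen to mature, so hypoxia can skew these readouts. Back them up with LC3-II blots with and without bafilomycin.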